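It is tempting to read every loss of the free N–H infrared band as new hydrogen bonding. In triarylamine amides partly oxidised by light, that can overstate bonding, because a few radicals also deplete the band, probably by associating with many neutral molecules.

Nicotinamide release can similarly flatter the enzyme Sirt4. One modified peptide provokes the enzyme to split its cofactor, releasing nicotinamide, without always being converted itself. A peptide-free blank misses this. In each assay, two processes move one readout and only one gets the credit.

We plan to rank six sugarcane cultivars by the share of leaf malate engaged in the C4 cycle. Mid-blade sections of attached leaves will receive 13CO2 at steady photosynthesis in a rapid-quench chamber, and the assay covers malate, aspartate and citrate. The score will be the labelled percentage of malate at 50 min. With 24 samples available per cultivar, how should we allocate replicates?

Replication cannot help if the score itself collects more than its target, because every repeat includes the same surplus. Cycle malate stands where true bonding and peptide conversion stood. The competing process is probably the slow labelling of non-photosynthetic malate, which could lift a cultivar undeservedly up the ranking. Evidence from maize is mixed, so this needs testing in sugarcane. Regard even a tight plateau as an upper bound, and spend most samples early.

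1. For each cultivar, quench four replicates at each of 0, 5, 10 and 20 s, 2 min and 50 min.
2. Check that unlabelled aspartate falls in one phase, to below about 10–20% by 2 min. It serves as the clock for photosynthetic labelling.
3. Regress percent unlabelled malate on percent unlabelled aspartate, using the 16 individual samples from 0–20 s.
4. Report 100 minus the intercept, with its confidence interval. This assumes that active malate keeps pace with aspartate.
5. Compare that value with the 50 min score for every cultivar before ranking, without borrowing a correction factor from another.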